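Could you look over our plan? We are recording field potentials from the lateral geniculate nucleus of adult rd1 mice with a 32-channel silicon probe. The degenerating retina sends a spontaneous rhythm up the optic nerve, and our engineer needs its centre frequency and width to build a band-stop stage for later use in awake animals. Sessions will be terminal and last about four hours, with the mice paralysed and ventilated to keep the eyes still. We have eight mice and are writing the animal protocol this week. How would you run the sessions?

Most people would reach for urethane, since one dose covers a long terminal session. However, it slows the rd1 rhythm to about 7-8 Hz and narrows the peak to roughly 1 Hz. Your probe would inherit that distortion from the retina, giving a stopband too low and too narrow.

Use intraperitoneal ketamine (87.5 mg/kg) with xylazine (10 mg/kg), and give 10% ketamine top-ups before the hour is out. Expect a peak at 10-15 Hz, about 5 Hz wide, matching isolated retina in frequency. Paralysis and ventilation do not cause the slowing. Omit diazepam, which nearly abolishes the rhythm.

Work out the top-up schedule in unparalysed mice. Establish surgical anaesthesia and ventilation before giving pancuronium (0.4 mg/kg intraperitoneally), then watch heart rate continuously and supplement at any sign of arousal.

Record in darkness, average the spectra of clean five-second epochs, and fit log power as an aperiodic background plus Gaussians. Give your engineer the median centre and median width (2.355 standard deviations), widened to cover the spread of centres. The anaesthetic evidence is limited, so keep the stage tunable and check it in awake mice.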